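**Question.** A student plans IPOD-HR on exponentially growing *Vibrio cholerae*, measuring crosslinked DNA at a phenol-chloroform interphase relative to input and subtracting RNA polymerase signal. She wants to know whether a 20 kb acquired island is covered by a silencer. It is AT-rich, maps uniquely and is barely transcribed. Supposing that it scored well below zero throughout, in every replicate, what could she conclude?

**Model answer.** The assay looks for its target in just one compartment. Wherever a subset of the target can end up in another, a low reading may mean either scarcity or relocation. Migration assays show this: counting cells beneath a porous membrane misses those that crossed it and fell into the well.

The interphase is equivalent to the membrane, and complexes that partition away are the fallen cells. Reading the low score as "unbound" could therefore exclude a heavily occupied island.

Indeed, in *V. cholerae*, sustained negative signal is common at AT-rich acquired regions overlapping H-NS binding, whereas positive domains are GC-richer and enriched for metabolic genes. Partitioning is the probable explanation, though unproven.

She should call domains of each sign separately and confirm that this island is depleted against input before polymerase subtraction, which can produce artificial troughs. If so, it is a candidate H-NS domain. To support that assignment she needs binding data or an *hns* deletion. If H-NS causes the depletion, deleting it should raise the island's score, with increased polymerase occupancy and transcripts as the main test of silencing.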